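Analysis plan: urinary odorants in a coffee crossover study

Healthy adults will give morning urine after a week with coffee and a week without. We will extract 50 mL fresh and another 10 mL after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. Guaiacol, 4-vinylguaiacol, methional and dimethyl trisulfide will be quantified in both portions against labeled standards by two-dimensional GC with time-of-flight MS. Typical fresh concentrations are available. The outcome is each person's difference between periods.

Spikes for treated urine will be set from a treated pilot before any study sample is run. Structure would suggest extra standard for the two phenols only. However, this treatment also typically raises methional and dimethyl trisulfide about ten- to fifteenfold, although neither has an obvious conjugation site. At the fresh spike per milliliter, both would usually exceed the calibration, however well the instrument separates them.

1. We will calibrate analyte-to-standard ratios from 1:5 to 5:1.

2. One urine will be divided into fresh, enzyme-treated and enzyme-free incubated aliquots, with an enzyme-in-buffer blank alongside. Treatment will combine 10 mL of urine, 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme (over 100,000 glucuronidase units/mL).

3. The first mixture tried for treated urine will follow spike = expected fresh concentration × urine volume × expected fold rise. We will use 10 to 15 for the sulfur compounds, 600 for guaiacol and a more tentative 20 to 30 for 4-vinylguaiacol. Fresh urine will keep its usual spike.

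4. After any incubation, we will add standards and dichloromethane (25 mL fresh, 10 mL incubated), stir for 30 minutes and isolate volatiles by solvent-assisted flavor evaporation at 50 °C. The fresh aqueous distillate will be re-extracted with dichloromethane. Extracts will be dried, concentrated to 100–200 µL and measured.

5. Spikes giving ratios within calibration will be adopted, and the others adjusted and rerun.

6. A rise confined to treated urine will need no correction. A rise without enzyme will be corrected for, and a high blank will be subtracted.

7. Because treated levels vary between people, we will reserve urine and instrument time for repeats.

Within-person differences will be calculated from in-range measurements, with treated methional and dimethyl trisulfide reported as material released or formed by treatment.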